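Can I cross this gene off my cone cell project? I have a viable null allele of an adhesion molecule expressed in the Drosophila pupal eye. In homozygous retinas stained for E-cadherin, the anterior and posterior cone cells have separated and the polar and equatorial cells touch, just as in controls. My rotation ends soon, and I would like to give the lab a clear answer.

Not yet. Removing an adhesion molecule everywhere can preserve the balance between rival junctions, whereas removing it from certain cells can block intercalation. Induce small, marked FLP/FRT clones with that allele. Sort ommatidia by loss in anterior/posterior cones, polar/equatorial cones or the surrounding primary pigment cells, distinguishing one mutant cell from two. Once wild-type clusters have intercalated, calculate defective over total for each category without pooling. Compare against wild-type ommatidia in those retinas and your homozygotes. Cross it off only if every well-sampled category looks normal.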